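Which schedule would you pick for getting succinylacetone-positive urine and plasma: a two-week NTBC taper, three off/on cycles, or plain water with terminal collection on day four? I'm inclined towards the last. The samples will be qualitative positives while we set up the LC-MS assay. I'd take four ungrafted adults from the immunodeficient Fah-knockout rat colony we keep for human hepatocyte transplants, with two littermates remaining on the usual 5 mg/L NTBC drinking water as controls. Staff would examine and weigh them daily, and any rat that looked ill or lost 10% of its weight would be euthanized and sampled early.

Succinylacetone originates in tyrosine breakdown, which NTBC blocks upstream of the missing enzyme. Once the drug is withdrawn, maleylacetoacetate and fumarylacetoacetate accumulate and give rise to it. The first question is whether inhibition could outlast four days. NTBC binds its target tightly, so recovery will be gradual, but 5 mg/L is a modest maintenance dose, and drug clearance and new enzyme synthesis should restore appreciable flux within that time. Partial recovery is enough for a qualitative LC-MS positive.

The precursors could be consumed by hepatocytes with functional Fah, which would matter in transplanted animals. These rats are ungrafted, so that route is closed, and immunodeficiency does not provide another. From the liver and kidney, succinylacetone reaches plasma and is excreted in urine. Some reacts with amino groups on proteins and other molecules, lowering the free concentration, particularly in plasma. Production continues until collection, however, and no particular concentration or recovery is required, so such losses are unlikely to erase the signal. Four animals also allow for one weak responder or an empty bladder.

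The treated littermates may show traces because NTBC blockade need not be complete. They remain useful as low comparators, and that does not compromise the positives.

The same metabolites injure the liver and renal tubules, which sets the cost of waiting longer. Serious decline generally takes longer than a few days in adults, and daily examination with a 10% weight-loss limit covers an unusually susceptible rat. An animal that sickened from withdrawal would already be producing the metabolites, so its early samples should still serve. A taper would prolong partial suppression of the very compound wanted, while repeated cycles would add injury and weeks of work, with succinylacetone falling again at each return to drug.

Plain water with terminal collection on day four is the schedule to use, as proposed.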